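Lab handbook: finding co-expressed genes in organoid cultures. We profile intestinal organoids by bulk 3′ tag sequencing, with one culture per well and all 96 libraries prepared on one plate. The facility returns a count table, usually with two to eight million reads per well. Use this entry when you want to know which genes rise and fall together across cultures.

Most people would correlate log counts per million. However, many genes are not proportional to library size, so scaling leaves trends that create or hide correlations.

1. Calculate each normalized gene's Spearman correlation with log library size, because one plate and a clean PCA guarantee nothing.
2. Inspect both tails, because chance leaves about 95% within ±2/√n for n wells.
3. If many more fall outside, correct each gene, because slopes differ. Regressing on log library size and correlating residuals is a reasonable fallback.
4. Recheck known co-expression, because correction can erase confounded biology.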